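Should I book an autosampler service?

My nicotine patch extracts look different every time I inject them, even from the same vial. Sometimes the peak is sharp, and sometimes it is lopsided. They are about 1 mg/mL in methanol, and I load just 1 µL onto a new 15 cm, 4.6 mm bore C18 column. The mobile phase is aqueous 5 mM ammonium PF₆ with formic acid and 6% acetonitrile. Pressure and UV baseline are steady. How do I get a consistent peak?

Increase the salt to about 20 mM and make your final solutions in mobile phase before calling an engineer. Your retention relies on a dilute counterion, and under those conditions methanolic injections can cause erratic shapes even below 0.1% of the void volume, where ordinary rules predict no trouble. If the recipe and solvent are locked, try 0.5 µL. Neither the mechanism nor the exact salt threshold is established, so confirm the fix by overlaying six injections of your most concentrated extract and checking that their outlines match as well as their areas.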